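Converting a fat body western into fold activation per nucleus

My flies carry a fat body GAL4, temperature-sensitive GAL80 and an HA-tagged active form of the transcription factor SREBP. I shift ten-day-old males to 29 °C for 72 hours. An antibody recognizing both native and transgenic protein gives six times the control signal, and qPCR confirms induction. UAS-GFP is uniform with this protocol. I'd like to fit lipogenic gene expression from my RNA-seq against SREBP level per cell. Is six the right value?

Accepted answer

It is right only if the cells accumulate SREBP more or less equally, and nothing you list tests that. A fat body driver can express GFP everywhere while an activated transcription factor builds up in a minority of nuclei. Your western and qPCR would look convincing either way, since both pool the cells. The evidence for this is limited and the mechanism unknown, so use your HA tag to check.

1. Repeat the 72-hour shift with ten-day-old males and stain for HA alongside uninduced controls.
2. Segment nuclei on Hoechst alone, then measure HA minus background at settings that leave the brightest nucleus unsaturated. Segmenting on HA would hide the very cells you need to count.
3. Compare the distributions. One population moving up together means you can use six. Otherwise, define positives against the controls and record their fraction, f, for every fly.
4. Work out their mean fold level from R = [6 − (1 − f)r]/f, where r is the fold level in the rest. If f were 0.2 and the rest unchanged, R would be 26. If the rest had actually reached 1.5-fold, it would be 24, so overlooking weak induction exaggerates R. Either is far from six, which is why measuring f comes first. Unresponsive tissue carried along with the cuticle pushes the estimate down, and the formula assumes similar cell sizes and baselines.
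5. Bootstrap across biological replicates and try stricter and looser thresholds. Compare R with imaged intensities, ideally using your total SREBP antibody, though nuclear and whole-cell amounts can differ.
6. Fit the RNA-seq as f times the response at R plus (1 − f) times the response at r. Fitting a nonlinear curve at six could make strong cell-autonomous activation in a few cells look like weak sensitivity in all of them.

Should the staining prove unworkable, describe six as the tissue average and show how the fit changes over plausible values of f.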